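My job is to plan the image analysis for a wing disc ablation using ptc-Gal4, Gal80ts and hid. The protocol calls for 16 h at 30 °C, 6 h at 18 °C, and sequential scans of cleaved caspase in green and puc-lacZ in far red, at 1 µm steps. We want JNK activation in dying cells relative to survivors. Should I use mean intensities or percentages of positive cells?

Bleed-through is the obvious worry, but sequential scans of such distant colours should deal with that. What bothers me is that either statistic assumes sick and healthy cells are equally able to show a marker. Injury can take that ability away, so the worst affected register least. Something similar occurs with impaired T cells in tumours: a probe for their receptors can miss cells that still respond to antigen, probably because those receptors are too sparse or bind too weakly.

For me, the cells at risk are those well into apoptosis, where puc-lacZ is depleted, probably as part of dying. Either calculation would put my ratio too low, and I'd report that JNK belongs to survivors.

So the schedule has to change before the statistic matters. I'll ask to drop the 16 h pulse in favour of 6 h at 30 °C and 6 h at 18 °C, when both classes show the reporter. We can't save time by dissecting at the end of that pulse, because induction is barely visible then. The timings are approximate, so I'll confirm that dying cells stain above shifted controls lacking hid, and then calculate the percentage positive in each class, disc by disc.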